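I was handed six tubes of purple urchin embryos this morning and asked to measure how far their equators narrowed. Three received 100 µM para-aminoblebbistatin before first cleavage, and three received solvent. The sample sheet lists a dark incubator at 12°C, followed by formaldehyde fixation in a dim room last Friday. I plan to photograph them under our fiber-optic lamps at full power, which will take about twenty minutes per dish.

Twenty minutes of that light gives me pause. If these embryos were alive, just 5–7 minutes could lift the block and start furrowing, however photostable the drug is supposed to be. But they were raised in darkness and fixed before any bright exposure, so my lamps cannot restart constriction.

I will go ahead at full brightness. For each embryo, I will divide equatorial width by pole-to-pole length, then compare treated and solvent tubes. I can take those shapes as a record of what happened under the drug.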